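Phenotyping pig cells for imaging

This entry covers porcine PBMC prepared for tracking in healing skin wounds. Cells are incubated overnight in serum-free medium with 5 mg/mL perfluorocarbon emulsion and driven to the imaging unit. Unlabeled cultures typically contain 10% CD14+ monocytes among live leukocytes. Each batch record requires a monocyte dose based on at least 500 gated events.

1. Measure the dose in the labeled batch. In human PBMC, this treatment can reduce measured monocyte frequency roughly tenfold without harming viability, so control percentages could greatly overstate the dose.
2. Pilot paired cultures from several pigs, including the drive. The human evidence is limited and may not transfer.
3. Size the pilot as target / (baseline × 0.05), because ordinary margins may be too small. Here that means 100,000 live events.
4. Divide by viability and by staining and gating recovery to find how many cells to stain. Stop acquisition at 500 monocytes to keep precision consistent.
5. Compare absolute yields, inspect the flasks and stain a cold EDTA rinse, since monocytes may remain attached.
6. Include a CD14-independent identification validated for pigs. Preserved numbers with dim CD14 point to marker loss.
7. Replace 0.05 with slightly less than the lowest labeled-to-unlabeled ratio, so later runs reflect pig data.
8. Calculate dose as live leukocytes administered multiplied by their measured monocyte fraction. Record any physical loss, because the remaining monocytes may be unrepresentative.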